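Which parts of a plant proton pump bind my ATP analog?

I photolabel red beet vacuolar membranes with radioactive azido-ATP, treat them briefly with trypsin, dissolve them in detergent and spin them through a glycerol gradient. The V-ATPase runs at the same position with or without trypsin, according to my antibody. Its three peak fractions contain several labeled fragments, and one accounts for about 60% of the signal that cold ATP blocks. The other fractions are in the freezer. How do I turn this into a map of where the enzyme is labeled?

Best answer: Thaw the other fractions first. Your 60% describes only label recovered in the peak. A nicked complex can release a heavily labeled domain in detergent and still sediment almost normally. At constant shape and density, sedimentation scales roughly as mass to the two-thirds power, so losing a tenth of the mass slows it by only about 7%. Your antibody follows only pieces carrying its epitope.

Evidence for such shedding is thin, so check whether your enzyme does it:

1. Run matched gradients of undigested membranes and of digests labeled with and without excess ATP.

2. Put every fraction and the pellet on gels, detecting both radioactivity and protein.

3. Identify competable bands throughout the gradient by mass spectrometry or N-terminal sequencing. This matters most near the top, where V-ATPase fragments could lie among unrelated ATP-binding proteins whose labeling is also blocked by ATP.

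4. Sum each V-ATPase fragment's competable signal over all fractions, correcting for the proportion loaded, and divide by the total for all its fragments. If shed pieces hold a fraction f of that total, a retained fragment's 60% becomes 60% × (1 − f). For labeling per unit mass, instead subtract the label-to-stain ratio with ATP from that without it, wherever the fragment sediments.

5. Check your total against the undigested enzyme. Also label and digest purified enzyme and load it straight onto a gel. Labeled bands present there but missing from your peak suggest shedding, although purification can alter labeling and cleavage.

6. Map labeled and unlabeled fragments onto each subunit, grouping precursors with their products. Unlabeled overlaps narrow the candidate regions, but ends estimated from gel mobility are approximate.

The map will show where the probe crosslinks. It will not give affinities or the number of sites, and distant regions may line the same pocket.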